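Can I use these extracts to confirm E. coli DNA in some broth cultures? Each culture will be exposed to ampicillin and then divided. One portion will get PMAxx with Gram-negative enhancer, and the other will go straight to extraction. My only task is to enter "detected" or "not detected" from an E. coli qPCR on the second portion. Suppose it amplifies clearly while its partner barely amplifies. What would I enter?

Entering "not detected" or "indeterminate" because of the weak partner would be a mistake. Your answer comes from the directly extracted portion, which in your example is positive.

There is a real trap with these reagents when people use the dyed tube to judge susceptibility. Enhancer can make resistant E. coli seem susceptible after ampicillin, whereas skipping it after tetracycline can make susceptible cells seem resistant. People doing that work should use enhancer only with tetracycline and include antibiotic-treated resistant and susceptible strains each time, as live and heat-killed controls won't flag the trouble.

You are asking only whether the DNA is there, and your portion is separated before either reagent is added. No amount of dye entering cells in another tube can remove template from yours. You have no need to alter the treatment or add susceptibility controls.

Run the qPCR with your normal positive control, extraction blank and no-template control. With those in order and amplification within your usual cutoff, enter "detected."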